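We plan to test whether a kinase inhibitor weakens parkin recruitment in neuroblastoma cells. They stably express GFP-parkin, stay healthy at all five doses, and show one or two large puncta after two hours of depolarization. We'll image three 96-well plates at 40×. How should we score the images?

Toxicity is the usual worry, but your cells tolerate the doses. I'd think about how few objects hold the whole response. Whenever things merge, a tally sees one item, however much went into it. Neuroscientists who match clusters of neural responses to task variables and keep only the best-scoring set can underestimate how many variables are encoded, probably in part because related clusters fuse.

Each of your puncta pools parkin from many mitochondria. The inhibitor can shrink and dim it without removing it, so counting would understate the effect, even with convincingly separated controls.

Make intensity and area your main readouts before seeing the drug results. For each cell, divide mean punctum fluorescence by that of the remaining cytoplasm, and sum the punctum areas, checking that your size limits retain large clusters. Cells without puncta have zero area and no ratio, so report their frequency too. Run every dose with and without depolarization.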